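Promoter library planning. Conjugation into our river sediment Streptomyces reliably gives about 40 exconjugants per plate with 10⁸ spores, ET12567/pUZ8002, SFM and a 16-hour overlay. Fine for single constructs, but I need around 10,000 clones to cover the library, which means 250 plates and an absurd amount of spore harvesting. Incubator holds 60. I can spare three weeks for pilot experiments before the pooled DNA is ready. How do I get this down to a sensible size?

I'd aim for a fivefold gain, since 200 colonies per plate gets you to 10,000 on 50 plates. Start with the donor strain and cell numbers. S17-1 can give over tenfold more exconjugants than ET12567 in some isolates, but far fewer if yours restricts methylated DNA. Crowded matings often yield fewer exconjugants per spore, so you may not need 10⁸, but judge by colonies per plate, since incubator space is your limit.

In week one, compare both donors, crossing 10⁷ and 10⁸ spores with 10⁷ and 10⁸ donor cells, in duplicate. Harvest donors at an OD600 of 0.4 to 0.6 and wash them twice. Separately, compare SFM with casein starch agar and ISP4, each with 10 mM magnesium chloride, as the best agar varies by isolate. On SFM, compare 10, 30 and 60 mM magnesium chloride, and the same range of calcium chloride, since these salts can make a large, strain-dependent difference. Use one spore batch throughout and include your standard conditions each time.

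In week two, take the best combination and compare overlays at 12, 16 and 20 hours. Also test untreated spores against ten minutes at 50 °C, with and without two to three hours of pregermination. If gains are small, try fragmented young mycelium, which would eliminate spore harvesting.

Use week three to rehearse on ten plates with the actual library backbone, checking about 20 colonies by PCR. Start spore lawns now and freeze counted aliquots in 20% glycerol, so the rehearsal uses the same stock as the real run. Even if you only reach 85 per plate, two batches of 60 will do it. With no improvement, borrow space in a 30 °C room or trim the library, remembering that threefold coverage samples about 95% of an evenly represented pool.

Getting the library into the donor can also be a bottleneck, because ET12567 transforms poorly, while S17-1 is easier. Practice electroporating your chosen donor until you can get at least 100,000 transformants, then scrape the real library from plates and grow it only briefly before mating. Sequencing the promoters from the input DNA, donor pool and exconjugants will show whether you've kept the diversity.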